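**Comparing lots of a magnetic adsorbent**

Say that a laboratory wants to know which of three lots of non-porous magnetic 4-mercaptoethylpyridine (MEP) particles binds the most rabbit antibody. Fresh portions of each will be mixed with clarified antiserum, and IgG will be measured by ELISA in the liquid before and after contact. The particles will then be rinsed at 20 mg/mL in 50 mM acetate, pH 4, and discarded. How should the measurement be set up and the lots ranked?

Use the ordinary depletion calculation. Weak acetate becomes a concern when a result depends on getting antibody back off concentrated MEP particles. At about 20 mg/mL it can leave most of the antibody bound, and since laboratories differ on this, those who need yield compare it with 0.5 M acetate. Here, both readings are taken before any acetate is added, and no particle is used again. Elution does not enter the result.

1. Equilibrate each lot in 50 mM Tris-HCl, pH 8. Leave out added salt, which reduces binding.
2. Resuspend each stock thoroughly and dispense equal particle masses into replicate tubes, for example 25 mg for a final liquid volume of 1 mL.
3. Add clarified antiserum to a final 10% (v/v) in the same buffer. Use one serum pool throughout, and count any liquid carried in with the particles as part of the volume.
4. Prepare the same dilution without particles to give the starting antibody concentration.
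5. Mix all tubes for ten minutes at room temperature.
6. Draw the particles aside with the magnet and remove the clear supernatants.
7. Assay the starting mixture and the supernatants on the same ELISA plate, diluted to fall within the standard curve.
8. Calculate the antibody bound per unit mass as q = (C₀ − C) × V ÷ m. Here C₀ and C are the starting and remaining IgG concentrations in mg/mL, V is the liquid volume in mL, and m is the particle mass in grams. The fraction captured is (C₀ − C) ÷ C₀.

Report the mean and spread of q for each lot, in milligrams of IgG per gram, alongside the loading conditions. Rinse and discard the particles as planned, and rank the lots by q.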